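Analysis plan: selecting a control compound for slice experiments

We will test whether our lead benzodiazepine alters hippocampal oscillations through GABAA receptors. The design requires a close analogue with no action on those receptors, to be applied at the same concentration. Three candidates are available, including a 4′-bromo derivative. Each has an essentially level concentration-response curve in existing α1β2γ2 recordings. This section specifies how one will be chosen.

The existing curves will not qualify any candidate, because classical-site potentiation and inhibition elsewhere can sum to no change. That balance might fail in a slice, leaving us with an active control. The 4′-bromo derivative is the main suspect, but each candidate needs its own test.

The deciding measurement will be a complete curve, 1–3000 nM, in 3 µM flumazenil, recorded alongside a curve without it. Drugs will be pre-applied, GABA will be near EC10, and flumazenil must abolish diazepam potentiation. We will collect a minimum of four independent experiments.

The primary endpoint is I(GABA + flumazenil + candidate) / I(GABA + flumazenil), adjusted for rundown using time-matched controls. A candidate will be rejected if this ratio declines with concentration to a plateau whose confidence interval lies below 1, however flat its curve alone. Candidates flat in both conditions will advance to diazepam competition to detect silent binding. Competition comes second because inhibition elsewhere could imitate antagonism.

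Since evidence for masking is limited to one subtype, we will also check the chosen control on GABA currents in our slices.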